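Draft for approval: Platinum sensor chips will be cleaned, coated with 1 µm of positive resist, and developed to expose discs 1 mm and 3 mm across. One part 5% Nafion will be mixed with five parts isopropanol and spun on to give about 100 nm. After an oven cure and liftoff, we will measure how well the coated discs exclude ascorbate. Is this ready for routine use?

Comments: The mask appears to be sized for the finished coating, yet it must first partition a far larger volume of liquid. A partition that surfaces only at the end of drying probably comes too late, because the solids can no longer flow to either side. They may form a continuous membrane instead.

Your mixture is roughly 0.3% solids by volume, which puts over 30 µm of liquid against a 1 µm wall. If liftoff rips the membrane and bares some platinum, ascorbate will reach it, and Nafion will seem less selective than it is.

Please don't rely on the tenfold margin. Wells of 15–20 µm help each pad dry apart from the rest, although the evidence is slim and the lower limit unknown. Revise as follows.

1. Pattern 15–20 µm of AZ 4620 on a coupon that includes the 1 mm discs.
2. Spin your mixture at 750–1000 rpm for 3–10 seconds.
3. Cure at 120 °C for 20 minutes in a convection oven.
4. Find a solvent, soak time and agitation that remove the baked resist.
5. Measure thickness within the discs, check for rims, and count missing or bridged pads.
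6. If Nafion crosses the walls, apply less of it before trying thinner resist.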